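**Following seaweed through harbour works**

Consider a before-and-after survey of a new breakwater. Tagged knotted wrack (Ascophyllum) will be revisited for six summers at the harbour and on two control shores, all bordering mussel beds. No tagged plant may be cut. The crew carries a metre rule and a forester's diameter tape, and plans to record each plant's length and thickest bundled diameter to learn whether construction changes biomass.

Place the tape around all shoots 2–3 cm above the holdfast instead, and multiply the diameter reading by π to obtain circumference c. Using length L and cleaned mass B from plants harvested outside the plots, fit ln(B) = a + b ln(Lc).

The thickest point calibrates better, but mussels settling there inflate it, so uneven settlement could mimic a construction effect. Separating shoots tied by their byssus threads breaks the tagged plants. Accept the weaker fit for a reading you can repeat every summer. These problems rest on limited field experience, so record fouling and check repeatability.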